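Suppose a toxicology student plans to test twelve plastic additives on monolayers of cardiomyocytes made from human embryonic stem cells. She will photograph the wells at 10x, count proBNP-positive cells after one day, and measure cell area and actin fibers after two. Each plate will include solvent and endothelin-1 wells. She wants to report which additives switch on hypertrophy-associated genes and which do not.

**1. If endothelin-1 works and an additive looks like solvent, may she report the additive as inactive?**

No. Endothelin-1 shows only that the assay detects a strong stimulus. A compound can raise NPPA or NPPB transcripts roughly two- to fivefold with no detectable change in low-magnification morphology or the proBNP-positive share. This happens with protein kinase C modulators in one human induced pluripotent line. Whether it carries over to her cells and additives is unsettled, so she needs quantitative PCR (qPCR) behind every negative call.

**2. How should she make that measurement?**

She should seed about 500,000 cells per well in 12-well plates and treat for 24 hours. Alongside the additives go solvent, 100 nM endothelin-1 and, preferably, 10 nM bryostatin-1 as a moderate control. She should measure both NPPA and NPPB, since a compound may move only one, and normalize to ACTB and 18S. She then calculates fold changes over solvent, with confidence intervals across independent differentiations. A starting rule, not yet validated, is to call an additive inactive only when both upper limits are below 1.5-fold.

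**3. Could the pictures still decide which additives she tests first?**

They could, after a check. Over about four differentiations, she should give sister wells solvent, endothelin-1 or bryostatin-1 and compare her imaging with 24-hour qPCR. If qPCR misses either stimulus, the cells and reagents need attention first. If only qPCR sees bryostatin-1, she should drop imaging triage. That result would not tell her whether the cells or the coarseness of the imaging were responsible.

If an imaging readout reliably sees both stimuli, it can set the testing order. Weaker or differently acting additives could still escape it, so she should measure both transcripts before listing any additive as inactive.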